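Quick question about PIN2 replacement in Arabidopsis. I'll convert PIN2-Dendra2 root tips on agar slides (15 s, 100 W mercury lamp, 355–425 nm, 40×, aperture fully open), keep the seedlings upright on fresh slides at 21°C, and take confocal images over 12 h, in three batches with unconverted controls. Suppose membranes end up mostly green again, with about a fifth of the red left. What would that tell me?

The natural reading is that most of the original membrane PIN2 has been removed and replaced by newly made protein. Conversion is irreversible, so red marks the old pool.

Could the violet light have injured the roots enough to distort this? That is unlikely with a single 15-second exposure, mostly in the violet and near-UV. Badly damaged cells would also struggle to refill their membranes with green PIN2, and your unconverted controls would reveal any growth arrest.

So the replacement reading holds. A fifth remaining at 12 hours corresponds to an apparent membrane half-life of roughly 5 hours, assuming exponential loss and including any dilution by growth.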